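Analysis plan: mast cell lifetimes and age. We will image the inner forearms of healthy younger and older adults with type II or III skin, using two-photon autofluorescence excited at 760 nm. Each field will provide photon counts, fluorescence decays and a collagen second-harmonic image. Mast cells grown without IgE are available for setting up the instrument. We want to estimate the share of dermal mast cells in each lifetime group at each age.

Detection will be calibrated in living skin. There, presumed mast cells with short lifetimes are about 2.5 to 2.7 times brighter than those with long lifetimes. Our cultures would point to the wrong dim group, and a search for bright spots may undercount long-lifetime cells.

1. We will begin at 40–50 mW, matched to depth, with 6.8-second frames, 410–680 nm detection and 7×7 binning. Cultures will receive only 3–5 mW to avoid burning.
2. We will look for granular cells about 10 µm wide near capillary loops, 80–120 µm down, and inspect faint objects in collagen gaps.
3. We will fit two exponentials and calculate the mean lifetime as (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Starting groups of below 800 ps and above 1,000 ps will be checked against our distribution.

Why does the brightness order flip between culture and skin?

Nobody knows. Limited evidence suggests that IgE-sensitized cultures and frozen sections follow the skin's order with a much smaller gap, but that does not establish a cause.

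4. In a pilot covering both ages, we will compare the groups' binned counts at equal depth and power. Every detected cell passes the threshold automatically, so the decisive check is whether the dimmer group extends down to threshold or background.
5. If it does, we will try a lower threshold, more binning or longer exposure at unchanged, safe power. These are unproven ways to recover cells, and longer exposure will need its own safety assessment.
6. New objects will be screened by size, shape, granularity and lifetime, because elastin (near 1,600 ps), dendritic cells and dim macrophages could swell the long-lifetime group.

Results will describe presumed mast cells without assigning activation states. If the faintest sit well above threshold and background, we will retain our settings. Otherwise, we will adjust for both ages and report any shifting fractions as setting-dependent.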